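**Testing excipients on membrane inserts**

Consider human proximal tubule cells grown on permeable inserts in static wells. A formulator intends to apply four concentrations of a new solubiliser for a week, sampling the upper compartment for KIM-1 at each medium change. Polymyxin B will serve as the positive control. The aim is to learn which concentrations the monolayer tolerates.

The only compound here known to raise KIM-1 is the control, whose response cannot validate the solubiliser's negative result. In perfused tubule chips, some compounds kill without clearly raising the marker, which is reason to check inserts too.

At every concentration, stain the sampled inserts with ethidium homodimer-1 and Hoechst 33342, then count dead cells and nuclei. Compare both with vehicle, since medium changes remove detached cells. Measure the solubiliser in the medium as well. Call a concentration tolerated only when exposure is confirmed and neither counts nor KIM-1 show injury.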